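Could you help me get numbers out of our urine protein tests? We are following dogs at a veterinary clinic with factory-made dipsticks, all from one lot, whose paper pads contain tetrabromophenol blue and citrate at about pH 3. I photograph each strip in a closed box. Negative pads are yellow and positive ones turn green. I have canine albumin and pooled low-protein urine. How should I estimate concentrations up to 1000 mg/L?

Calibrate that lot of strips, exactly as supplied, with albumin added to your pooled urine. Use additions of 0, 100, 250, 500, 750 and 1000 mg/L in triplicate. Follow the maker's dipping and reading times, and lock the camera's exposure and white balance. Plot the mean red value at the pad's centre against concentration, and interpolate only where the curve changes clearly. Estimate the detection limit from the linear portion as 3.3 times the intercept's standard deviation divided by the slope magnitude.

Buffer pH needs rethinking when someone copies a dipstick recipe onto plain filter paper, where it can be too acidic and about one unit higher may give a steeper response. Your pads are a finished product, with dye, buffer and support developed together for urine. No recipe is being transferred, so leave the chemistry alone.

Run negative and positive controls daily, and recalibrate if the lot changes. Check strongly alkaline urines with a laboratory protein assay, since they can read falsely high, and report strip values as semiquantitative.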